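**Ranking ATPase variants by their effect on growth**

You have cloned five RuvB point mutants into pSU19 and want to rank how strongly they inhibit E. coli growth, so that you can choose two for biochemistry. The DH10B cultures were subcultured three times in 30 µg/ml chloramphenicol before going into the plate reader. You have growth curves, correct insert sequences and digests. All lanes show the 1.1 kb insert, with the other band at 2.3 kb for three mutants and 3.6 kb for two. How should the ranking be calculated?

Do not rank these curves yet, because the plasmids differ by more than their point mutations. Two backbones have gained 1.3 kb, the size of IS10. Ordinary chloramphenicol doses can select for this host element just upstream of cat when an insert burdens the cell, and DH10B can harbour it. It probably increases resistance, so a very harmful variant could look mild when grown in the drug. Correct insert sequences do not exclude this.

1. Set aside the curves for the two enlarged plasmids. Amplify and sequence their cat promoter regions, looking for IS10 bounded by a duplicated 9 bp target.
2. Recover unaffected clones from early DNA, or rebuild them. Retransform the entire panel, including wild type and empty vector, so that all share the same history. Use a confirmed IS10-free strain if one is available.
3. Select at about 10 µg/ml on the transformation plates, in starter cultures and in the assay. This change does most to protect the comparison in your present host. Verify that plasmid-free cells fail to grow, adding more drug only if they do grow.
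4. Save the input DNA and assay several independent colonies per variant with as little subculturing as possible.
5. Digest plasmid from every variant before and after the assay, with enzymes that leave IS10 whole. Exclude cultures showing a 3.6 kb backbone, alone or alongside 2.3 kb, and those with shortened inserts.
6. For variants that changed, check the dose over six days of daily 1:1000 transfers at 10 and 40 µg/ml. Compare minipreps from each day with the input and a stable control. Support for the low dose is limited, and it does not guarantee stability.
7. For cultures that pass, fit the slope of ln(blank-corrected optical density) against time during exponential growth. Divide by the slope for the wild-type construct and rank the ratios, with the lowest indicating the strongest inhibition.

Report which variants acquired IS10, but do not treat that as a measurement of toxicity, since the link to burden is inferred.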